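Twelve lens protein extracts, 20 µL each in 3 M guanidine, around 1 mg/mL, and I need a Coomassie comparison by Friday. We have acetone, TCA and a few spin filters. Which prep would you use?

I'd load them directly, since they're concentrated enough and already matched at 3 M. Guanidine precipitates SDS in the wells, but enough protein should still enter the gel. Try one first to check for distinct bands.

- Boil 8 µL with 2 µL reducing 5× Laemmli buffer and load promptly on a 15% gel to resolve the crystallins.
- Run at 80 V until precipitate forms and the dye enters the stacking gel.
- Switch off, flush the wells, replace the running buffer and finish normally.

If it runs poorly, use TCA, as spin filters can lose much of such small samples. Dilute the remainder to 200 µL with water, add 35 µL of 100% (w/v) TCA and ice for an hour. Spin cold at 15,000 g for 15 minutes, hinges outward to locate the pellets. Wash twice with 500 µL cold acetone, air-dry briefly and heat in 20 µL reducing sample buffer at 95 °C for five minutes. Add a little Tris base if yellow, and run 8–13 µL.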